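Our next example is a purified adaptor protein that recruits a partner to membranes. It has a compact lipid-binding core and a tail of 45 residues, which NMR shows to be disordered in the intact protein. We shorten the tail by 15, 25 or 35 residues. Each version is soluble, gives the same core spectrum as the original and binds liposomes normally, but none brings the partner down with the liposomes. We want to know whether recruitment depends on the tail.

Most of you would say that it does, and would start looking for a binding motif near the tip. In this case, you would be right.

When would I stop you? I would object if those cuts ran through a folded region. Each could then leave a broken piece that misfolds or inhibits the rest of the molecule. You can have plenty of protein and a whole row of dead constructs, and still see function return when the last of that region comes off.

But remember what the NMR told us. This tail has no fold to break. Disorder alone would only lower my concern, but we also have an unchanged core spectrum and normal lipid binding for every construct. The leftover tail has plainly not wrecked the remainder.

So take the result at face value: recruitment in this assay needs the end of the tail. Go back to the full-length adaptor, replace conserved residues among the last 15 with alanines, a few at a time, and repeat the liposome experiment.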